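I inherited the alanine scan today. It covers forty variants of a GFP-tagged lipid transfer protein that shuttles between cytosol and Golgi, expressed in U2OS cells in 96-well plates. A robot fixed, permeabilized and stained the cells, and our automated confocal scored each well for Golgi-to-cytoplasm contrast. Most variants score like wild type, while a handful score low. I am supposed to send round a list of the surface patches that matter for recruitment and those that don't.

These scores arise after detergent has opened the cells and the robot has rinsed them repeatedly. Soluble protein can leave with each rinse, and soluble protein is the denominator of my contrast score. A variant that has lost most of its recruitment could therefore score well against an emptied cytoplasm.

I was tempted to treat the low wells as proof that the screen works. But equally defective variants can look different after processing, which can also dislodge properly recruited protein. Even the ranking is uncertain, so I need live plates that include the apparently normal variants.

I'll set them up this way:

1. I'll include wild type and free GFP, and select cells with similar, near-endogenous expression.
2. I'll load 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. With the imager's chamber at 37°C, I'll choose an exposure that registers faint cytosol without clipping the Golgi.
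4. The software will segment the Golgi from ceramide alone, starting at the image mean plus five standard deviations, and outline cells at the GFP channel's mean. I'll review the overlays, adjust, and lock one rule for all wells.
5. The new score will be 100 × summed Golgi GFP / summed cell GFP, both background-subtracted, for 20–30 cells per variant across separate transfections.
6. I'll read that against wild type, which may itself be low, and free GFP, which shows what overlapping cytosol contributes.

Afterward I'll process and reimage the same wells. Experience differs between labs, and this will tell me whether our protein is affected at all.

Interesting variants will go into a rescue assay with the endogenous protein depleted, because a low share may still do some work. For today, every patch goes on the list as unresolved.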